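Markers acquire the name "specific" from limited surveys, and can select other populations once used more widely.

One mouse GFAP-CreER line is intended to remove genes from glial cells, but also operates in occasional cells lining skin vessels. Mapping it with only the anticipated markers misses them, although certain gene combinations turn them into vascular cancers.

In cell sorting, ACSA-2 staining identifies adult brain astrocytes. Collecting everything above background also gathers dim events containing neuronal and vessel RNA, possibly because scraps of astrocyte membrane stick to them. In both cases, one must identify everything selected by independent means.

Exercise

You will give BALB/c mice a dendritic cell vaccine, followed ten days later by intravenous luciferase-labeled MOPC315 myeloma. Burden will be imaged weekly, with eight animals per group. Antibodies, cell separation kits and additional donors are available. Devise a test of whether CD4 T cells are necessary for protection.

Solution

Any method that removes cells by a single marker risks affecting unlisted bearers and confusing their response with the target's. Injected anti-CD4 would be the selector, T cells the intended glia, and myeloma the possible stray. MOPC315 reportedly has surface CD4, probably accounting for its reduced growth under anti-CD4. A weak imaging signal could then pass for intact protection. Unlike a sorter, an injected antibody offers no gate to tighten.

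Depletion can damage the tumor regardless of its lineage, so begin by staining the challenge stock and recovered tumor with the depleting clone. Block Fc receptors, gate out dead cells and host lymphocytes, and include isotype and splenocyte controls. Negative tumors permit ordinary depletion. For positive ones, establish that negatively selected T cells from vaccinated donors protect naive recipients, then test whether omitting the CD4 subset removes that protection.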